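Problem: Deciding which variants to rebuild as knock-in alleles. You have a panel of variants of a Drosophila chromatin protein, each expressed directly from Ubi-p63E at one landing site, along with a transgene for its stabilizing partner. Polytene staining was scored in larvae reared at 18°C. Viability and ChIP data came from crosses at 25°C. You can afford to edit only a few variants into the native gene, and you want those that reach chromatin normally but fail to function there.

Most people would tabulate staining against viability and pick the variants that stain well but rescue badly. That shortlist assumes equal protein supply in both assays. Ubi-p63E transgenes can produce higher protein levels at 18°C, even though GAL4/UAS output falls in the cold. A weak binder may thus look normal on spreads, then fail to bind as a knock-in at native levels.

The essential fix is to restain your candidates after rearing at 25°C, alongside the unmutated control at the same copy number. Advance only variants that show both normal localization and poor function under those shared conditions.

Then establish how much dosage varies in your panel. The cold increase is known only for jointly expressed MSL1 and MSL2 at 86Fb, and it has no reliable size, so you cannot adjust the old scores by calculation.

1. Grow each candidate genotype at both temperatures in several independent batches. Sample the sex, stage and tissue that you scored.
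2. Immunoblot the variant and its partner. Do not expect the partner to hold levels steady, since it may add to the increase if it shares the promoter.
3. Include wild-type animals. A transgene may exceed native levels even at 25°C, and a knock-in would lose that surplus.
4. Quantify against serial twofold dilutions. Normalize each band to its loading control, and divide the 18°C result by the 25°C result to obtain R.
5. Calculate a confidence interval for log R across batches. If it lies above zero, treat the original spreads as a higher-dose assay. If R is about one, temperature-dependent dosage is unlikely to have skewed the ranking.
6. If the mechanism affects your choice, measure transgene RNA, examine an unrelated reporter with the same promoter and site, and repeat the blot without the partner transgene.

Among the remaining candidates, favor those that localize well at nearly native abundance.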